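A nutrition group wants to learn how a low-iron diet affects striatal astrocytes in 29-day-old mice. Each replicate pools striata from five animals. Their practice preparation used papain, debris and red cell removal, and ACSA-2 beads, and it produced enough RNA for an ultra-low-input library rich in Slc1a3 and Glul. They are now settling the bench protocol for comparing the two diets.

Start with what a column collects. If the suspension holds A astrocytes and O oligodendroglia, retained with probabilities a and b, then

purity = aA / (aA + bO + R),

where R counts other retained cells. Debris removal leaves O large, and b is appreciable, probably because some oligodendroglia express the ACSA-2 antigen ATP1B2. The three terms can stand at roughly 60:35:5. Astrocyte transcripts still dominate, yet any dietary effect on bO would appear as gene regulation.

Repeating the column barely changes bO, since cells carrying beads stick again. The term to reduce is O itself. Arithmetically, removing nine-tenths of it gives 60/68.5, or a little under 90%, before astrocyte losses. That removal needs its own marker, O4, and must come before astrocytes become magnetic.

This fixes the sequence. Work in cold PBS containing 0.5% BSA, with incubations at 2–8°C and 10-minute spins at 300 × g. These are typical amounts for up to ten million cells, so consult the kit instructions.

1. Fc-block the cleaned suspension for 10 minutes, then add anti-O4 beads at the specified dose for 15 minutes.
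2. Wash, pellet and take up in 500 µL. Pass through a rinsed MS column on the magnet, followed by three 500 µL washes. **Pool and keep the unbound fractions.**
3. Pellet them and label for 15 minutes with 10 µL ACSA-2 beads in a final 100 µL.
4. Wash, pellet and load in 500 µL onto a new column. Wash three times and elute off the magnet with 1 mL. Repeat on one more column.
5. Hold back a sample for ACSA-2, O4 and viability staining, then pellet and lyse the remainder.

About 85% astrocytes and 6% O4-positive cells are reasonable but weakly supported expectations. Test purity and yield on one suspension divided between the two routes, and check both diets. Adjust the bead dose or repeat depletion if O4 stays well above 5–10%. Finally, bO never reaches zero and microglia remain in R, so myelin or microglial hits need in situ hybridization before being assigned to astrocytes.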